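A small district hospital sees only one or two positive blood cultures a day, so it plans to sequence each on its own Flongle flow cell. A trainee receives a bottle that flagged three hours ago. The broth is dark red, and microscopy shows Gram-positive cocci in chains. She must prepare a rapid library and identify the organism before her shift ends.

**How much could removing human cells help?**

It offers roughly 1.6-fold more microbial data. The gain is 1/(1−h), and culture has usually lowered the human fraction, h, to 0.3–0.4.

**Why should she forgo that gain?**

Depletion can produce impure DNA that kills pores, losing everything. Evidence for this is limited, so she should monitor pore survival on her Flongles.

**What should she do instead?**

She should extract untreated broth using an inhibitor-removal kit such as BiOstic, clean with 1.8× AMPure XP if A260/230 is below 2.2, recheck purity, and discard human reads computationally.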